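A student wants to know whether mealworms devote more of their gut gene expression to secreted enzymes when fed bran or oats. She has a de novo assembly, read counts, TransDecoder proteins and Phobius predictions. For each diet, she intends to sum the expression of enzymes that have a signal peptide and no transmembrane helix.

Question 1: Why might her totals be too low?

TransDecoder sometimes starts proteins too early. Phobius can then read the displaced signal peptide as a membrane helix, excluding that enzyme's entire expression.

Question 2: What should she do before summing?

Where an enzyme has an early helix but no signal peptide, she should delete everything before the closest methionine upstream of the helix and repeat Phobius.

Question 3: Which trimmed enzymes count?

Those that gain a signal peptide and retain no helix join both diets' totals, flagged as rescued.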